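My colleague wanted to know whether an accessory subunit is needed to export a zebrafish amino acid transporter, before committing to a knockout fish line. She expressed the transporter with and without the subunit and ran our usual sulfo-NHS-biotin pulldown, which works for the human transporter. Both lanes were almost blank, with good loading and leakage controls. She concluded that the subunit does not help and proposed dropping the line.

That decision is premature. The fish transporter could reach the surface yet lack accessible lysines, regardless of the human result or those controls. She should inspect its predicted structure and test whether a known surface version labels above an ER-retained one.

If not, she should image an mCherry fusion with EGFP-CAAX confocally, with and without the subunit. Per cell, she should divide marker intensity where both channels pass fixed thresholds by all above-threshold marker intensity. Large, replicated shifts, confirmed by plasma membrane fractionation against the retained control, would outweigh the blank lanes.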